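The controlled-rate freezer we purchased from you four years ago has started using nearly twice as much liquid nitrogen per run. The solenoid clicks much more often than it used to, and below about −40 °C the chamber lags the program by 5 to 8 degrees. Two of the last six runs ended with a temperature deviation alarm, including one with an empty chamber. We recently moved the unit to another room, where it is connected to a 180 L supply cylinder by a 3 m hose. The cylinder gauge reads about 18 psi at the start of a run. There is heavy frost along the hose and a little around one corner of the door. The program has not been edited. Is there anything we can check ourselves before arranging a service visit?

Yes, start with the nitrogen supply. The likeliest cause is that the freezer is receiving gas mixed with liquid, because of boil-off in the long hose and slightly low pressure. That would explain the busy solenoid, higher consumption and lag even when empty.

Confirm that the hose is on the liquid outlet, the valve is fully open and the cylinder is well filled. Check the required pressure in your manual, commonly about 22 psi, and watch the gauge below −40 °C. If it is low or sags, ask your gas supplier to adjust or exchange the cylinder. Move it closer and fit an insulated cryogenic hose, ideally under 2 m. Close the supply and let the line warm and depressurize before disconnecting, wear gloves and a face shield, and keep all relief valves in place.

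The frosted corner suggests a smaller door leak. With the unit warm and dry, inspect the gasket, check that the cabinet is level, and close the door on a paper strip. If it slips out easily there, the latch or gasket needs attention. Please also confirm that the new room has ventilation and oxygen monitoring.

Complete two empty runs without deviation before freezing samples. If the lag persists, send us the run logs and pressure readings so we can arrange to check the solenoid, inlet, fan and sensor.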